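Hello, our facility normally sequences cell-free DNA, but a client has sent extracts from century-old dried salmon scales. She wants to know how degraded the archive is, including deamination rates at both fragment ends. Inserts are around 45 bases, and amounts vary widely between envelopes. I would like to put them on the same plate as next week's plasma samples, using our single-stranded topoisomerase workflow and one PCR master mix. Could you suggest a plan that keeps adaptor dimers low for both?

Use two first adaptors and two master mixes, because the best dimer treatment for plasma can distort your client's measurement.

Plasma DNA has negligible uracil, so use a uracil adaptor. Add 1 µL each of UDG and APE 1 per 50 µL PCR mix and incubate at 37°C for 15 minutes before fill-in.

Keep both enzymes away from the scales. Their deaminated bases are also UDG substrates, and digestion can wipe out 3′ C-to-T even after copying. Ordinary yields, mapping rates and 5′ damage would conceal the loss. Instead, buy a short, 5′-phosphorylated, HPLC-purified adaptor carrying an abasic dSpacer at the uracil's position. Ligate, copy with Taq, add the second adaptor and purify.

Both sets then need 72°C for five minutes before denaturation, followed by uracil-tolerant amplification.

The poorest scale extracts may still produce dimers, so titrate input and carry a blank. Check shallow reads for C-to-T rising at both ends. The effect is only sparsely documented, and treated and untreated aliquots of one scale extract would show whether it occurs in your workflow.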